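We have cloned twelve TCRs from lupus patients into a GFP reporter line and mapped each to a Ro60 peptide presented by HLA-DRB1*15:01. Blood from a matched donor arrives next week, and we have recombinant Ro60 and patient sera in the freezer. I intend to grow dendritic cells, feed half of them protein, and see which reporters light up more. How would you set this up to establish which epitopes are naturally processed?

Put HLA-DR blockade and its isotype on your unloaded cells as well as your loaded ones, and test monocytes or PBMCs alongside. Dendritic cells contain their own Ro60 and may already display it. A real Ro60 TCR could then glow equally in both halves of your experiment and be scored negative.

1. Reserve monocytes and PBMCs from the same donor. They are less sensitive than dendritic cells, but may be quiet enough to reveal dependence on added protein.
2. Purify IgG from a high-titer anti-Ro60 serum. Preincubate it with Ro60 for an hour, for final concentrations of 20 µg/mL IgG and 2 µg/mL protein. Hold that ratio in titrations. Complexes can greatly reduce the antigen needed.
3. Lay out reporter alone, unloaded presenters, free Ro60, patient IgG alone, Ro60 with healthy IgG, complexes, cognate peptide, and an irrelevant TCR.
4. Split both unloaded and complex-loaded conditions between blocking antibody and isotype, each at 10 µg/mL.
5. Load dendritic cells during overnight LPS maturation. Then culture 50,000 reporters overnight with 50,000 dendritic cells, 50,000 monocytes, or 300,000 PBMCs.
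6. For every TCR and presenter, subtract unloaded from loaded percent GFP-positive cells. Also subtract unloaded with blockade from unloaded with isotype. Base thresholds on replicate variation and the irrelevant TCR.

A blockable rise with loading means the added protein was processed and recognized. A high unloaded signal that blockade removes suggests endogenous presentation, so keep that TCR and read its loading response on the quieter presenters. Fluorescence without presenters points to tonic activity. Suspect poor processing in a peptide-only responder only when its baselines are low and your complexes activate another reporter.

Evidence on how often TCRs fire on unloaded cells is thin, and alloreactivity or cross-reactivity would also be blockable. Before crediting cellular Ro60, knock it down and try more donors sharing only DRB1*15:01.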